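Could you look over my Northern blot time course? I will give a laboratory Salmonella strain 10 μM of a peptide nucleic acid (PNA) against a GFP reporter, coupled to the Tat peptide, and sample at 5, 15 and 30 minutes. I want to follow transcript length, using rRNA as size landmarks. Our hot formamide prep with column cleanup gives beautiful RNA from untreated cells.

Change the lysis first. After Tat-PNA exposure, hot formamide can markedly shift the apparent sizes of 23S and 16S rRNA despite cleanup, spoiling your landmarks. Lyse for 5 minutes at room temperature in TE containing 0.5 mg/mL lysozyme, add 3.5 volumes of RLT buffer, bring ethanol to 60%, and purify on miRNeasy columns.

Before blotting, confirm that rRNA from cells given each intact conjugate, including a scrambled one, aligns with untreated rRNA. Free Tat or another carrier can miss the artifact. Check every time point, since evidence beyond 15 minutes is lacking.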